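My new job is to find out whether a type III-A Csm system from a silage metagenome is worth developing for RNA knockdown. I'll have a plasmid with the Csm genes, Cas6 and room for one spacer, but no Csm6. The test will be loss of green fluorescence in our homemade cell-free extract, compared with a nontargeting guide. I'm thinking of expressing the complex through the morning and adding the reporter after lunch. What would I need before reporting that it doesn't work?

I couldn't trust a negative from that timetable alone. A head start can make active Ligilactobacillus salivarius Csm look inert when Csm6 is absent. My complex and extract may behave differently, but skipping the wait costs nothing. I also need several guides, some near the transcript's start and without flanks that pair with the crRNA tag. If none represses, I'll run the best candidate and the control on both timetables, in triplicate, with one extract batch, then try more guides and direct cleavage if needed. My first plate will get all its plasmids together.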